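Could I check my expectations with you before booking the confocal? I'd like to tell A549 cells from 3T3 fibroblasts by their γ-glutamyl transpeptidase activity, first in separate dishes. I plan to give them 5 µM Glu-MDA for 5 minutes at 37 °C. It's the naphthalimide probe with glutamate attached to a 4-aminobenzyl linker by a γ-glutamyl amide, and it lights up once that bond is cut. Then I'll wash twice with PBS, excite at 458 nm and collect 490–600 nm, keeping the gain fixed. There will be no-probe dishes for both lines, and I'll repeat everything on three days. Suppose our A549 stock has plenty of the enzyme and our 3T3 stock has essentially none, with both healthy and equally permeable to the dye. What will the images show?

The probe stays dim until the γ-glutamyl amide is cut, at which point the aminobenzyl linker falls apart and frees the fluorescent naphthalimide. So brightness follows cleavage of that bond. Could something other than GGT do the job? It would have to be fast enough to rival an abundant enzyme within five minutes. The linkage runs through glutamate's side chain, which ordinary aminopeptidases and proteases handle poorly, and an amide like this is stable to cellular thiols and normal oxidant levels on that timescale. Your cells are healthy too, so I'd expect any other route to add only a little background.

With permeability equal and the gain fixed, the A549 cells should show clear green to yellow-green fluorescence, mostly through the cytoplasm, with some variation between cells. The 3T3 cells should be nearly dark, at or slightly above their no-probe dishes, and both no-probe controls should show only faint autofluorescence. Set the gain on the treated A549 dish so that it doesn't saturate, and go ahead and book the confocal.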